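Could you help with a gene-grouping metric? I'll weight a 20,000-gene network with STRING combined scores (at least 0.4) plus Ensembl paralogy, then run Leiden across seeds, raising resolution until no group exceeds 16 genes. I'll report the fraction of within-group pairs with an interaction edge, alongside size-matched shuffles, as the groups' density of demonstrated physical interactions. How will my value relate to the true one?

Let's start with what we count as an edge. STRING's combined score measures functional association, drawing on text mining, co-expression, genomic context and curated pathways as well as experiments. A pair can pass 0.4 with no evidence of binding, and paralogy doesn't establish binding either. For our label to hold, nearly all counted edges would need physical evidence, whereas at this threshold many, plausibly most, lack it.

Would the shuffles cancel that excess? They match group size, but Leiden chose our groups for being rich in the very edges we then count. Nonphysical edges are therefore concentrated in our groups and sparse in the shuffles. We would see strong enrichment even if none represented binding, and changing seeds wouldn't reveal the problem.

So our value will overestimate the density of demonstrated physical interactions, possibly severalfold, although the factor needs a recount. We should call it STRING association density, then rescore the same groups using only experimental physical interactions from IntAct or BioGRID, with shuffles matched for degree as well as size. Because those databases feed STRING, independent validation also requires evidence withheld from clustering. Undiscovered interactions don't offset the excess, since our claim concerns demonstrated ones.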